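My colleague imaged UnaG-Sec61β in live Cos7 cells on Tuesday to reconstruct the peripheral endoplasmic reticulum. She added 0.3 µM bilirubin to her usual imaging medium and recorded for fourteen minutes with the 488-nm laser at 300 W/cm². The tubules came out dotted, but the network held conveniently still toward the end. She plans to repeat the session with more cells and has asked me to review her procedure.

That stillness suggests light damage, and the dotted tubules suggest missed molecules. Repeating the session in air would preserve both faults. She should scavenge oxygen, which slows UnaG's oxidative switch-off around fivefold, increases photons per event and protects cells. Rebinding of bilirubin maintains the blinking.

I recommend freshly adding 560 µg/mL glucose oxidase, 400 µg/mL catalase and her 0.3 µM bilirubin to phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8) and 2% w/v glucose. Hours of survival are likely, but normal physiology is unproven, so she should verify continued tubule movement.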